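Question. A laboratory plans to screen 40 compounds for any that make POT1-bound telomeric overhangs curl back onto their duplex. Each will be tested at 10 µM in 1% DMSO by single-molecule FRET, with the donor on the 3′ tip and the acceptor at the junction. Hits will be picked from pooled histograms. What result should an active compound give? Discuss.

Model answer. The screen lets one pairwise distance stand for an entire shape. Different shapes can share nearly the same distance between two chosen points, so a real rearrangement may leave the readout almost unchanged.

A compound that draws the tip to the junction should raise FRET. One that draws it to a site farther into the duplex might give little increase, and pooling would bury brief spikes. An active compound could therefore resemble the solvent control and be discarded.

Sustained low FRET between tip and junction does not demonstrate extension, because an acceptor a few base pairs away can report far larger excursions. Retain the tip donor, and test the compounds with acceptors at the junction and about four and eight base pairs inward. Give each construct its own bare-DNA and POT1-plus-DMSO baselines. Examine single traces at frames of 100 ms or less, and compare positions before calling any compound inactive.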